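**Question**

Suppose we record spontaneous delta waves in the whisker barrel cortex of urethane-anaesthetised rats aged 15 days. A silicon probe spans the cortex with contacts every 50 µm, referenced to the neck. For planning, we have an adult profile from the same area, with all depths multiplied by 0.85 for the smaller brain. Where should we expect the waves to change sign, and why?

**Model answer**

One might fear missing the reversal between contacts, but 50 µm spacing will bracket it closely.

More important is that the forecast takes a value from one class and applies a modest adjustment to reach another. Everything left unadjusted is assumed equal, so the estimate stays too close to the original. Cast gelatin-based gels, even with allowances for dilution and porosity, greatly overpredict the stiffness of gels printed in a particle bath, probably because embedded particles melt away.

Here the adult profile is the casting and 0.85 is the allowance. It addresses size, although the reversal depends on which synaptic currents dominate. If those differ, we could assign contacts to the wrong layers or blame a sound insertion.

In hindlimb cortex they do differ. At days 14–16, layer thickness is close to adult, but middle-layer sinks are weak. Waves reverse gradually at 750–900 µm and are most negative in layer VI, compared with 400 µm and layer V in adults. We should therefore suspect a deeper, broader reversal in barrel cortex too, without assuming those numbers. Drop the multiplier. In several pups, align recordings to the pia, locate the 0.5–3 Hz power trough, confirm opposite signs across it, and identify its layer from marked tracks.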